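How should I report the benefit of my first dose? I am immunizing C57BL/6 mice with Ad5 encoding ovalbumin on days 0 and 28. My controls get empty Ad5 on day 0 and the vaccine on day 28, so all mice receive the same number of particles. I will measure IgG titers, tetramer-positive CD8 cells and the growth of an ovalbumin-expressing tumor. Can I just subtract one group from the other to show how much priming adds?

That subtraction will probably flatter your prime. Empty Ad5 induces immunity to the vector, which in mice usually reduces or abolishes antibody and CD8 responses to whatever Ad5 encodes next. Your controls would then respond less than mice given one ordinary dose.

Run four groups with matched dose, route and timing: vaccine twice (A), buffer then vaccine (B), empty vector then vaccine (C), and buffer twice (D) as the tumor baseline. B is the addition that matters most. Using mean log titers, report A − B as what priming adds. Your proposed A − C isolates the antigen's contribution, and C − B is the vector effect. Those two sum to A − B, so a negative C − B tells you how far your subtraction overshoots.

Labs get mixed results, so check C − B yourself, with two-sided confidence intervals, separately for IgG, CD8 cells and tumor growth. Antibodies occasionally rise instead, as with epitopes displayed on the capsid fiber. Also measure anti-Ad5 antibodies before day 28 to confirm exposure.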